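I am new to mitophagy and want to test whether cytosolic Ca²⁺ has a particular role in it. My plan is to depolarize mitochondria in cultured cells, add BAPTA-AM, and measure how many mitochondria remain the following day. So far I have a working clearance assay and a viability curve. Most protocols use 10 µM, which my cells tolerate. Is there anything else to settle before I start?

Yes, you need to know which doses leave the rest of autophagy running. Cells can survive 10 µM BAPTA-AM while their autophagic turnover has largely stopped. Leftover mitochondria would then tell you nothing about a special role for Ca²⁺ in mitophagy.

Begin at 5 µM, flanked by 2.5 µM, 10 µM and a solvent control. Test each with and without your depolarizing agent, keeping exposure brief and matched to the clearance assay. Split every condition into wells that do or do not receive bafilomycin A1 (200 nM, around 2 h). On an LC3 western, subtract normalized LC3-II without bafilomycin from normalized LC3-II with it. The remainder represents material that would have been degraded.

Use a dose at which that remainder stays near the solvent control. Partial inhibition of clearance there is more informative than a complete block with turnover stalled. Should clearance fall only alongside turnover, this reagent cannot answer your question.

The 5 µM suggestion rests on limited evidence in Parkin-overexpressing RPE1 cells, so confirm it with replicates in yours.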